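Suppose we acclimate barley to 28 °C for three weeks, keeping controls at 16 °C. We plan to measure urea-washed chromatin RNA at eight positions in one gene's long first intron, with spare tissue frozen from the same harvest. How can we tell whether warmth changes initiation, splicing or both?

Signal equals initiation rate F times lifetime. Position x in an intron of length L waits (L − x)/v for elongation, 1/ks for splicing, then x/kd for lariat degradation. Counting a fraction f of lariats gives:

S(x) = F[(L − x)/v + 1/ks + fx/kd].

The slope vanishes when f/kd = 1/v, so if chromatin retains lariats, which is unproven, faster splicing could mimic reduced initiation.

Therefore measure total RNA too, first calibrating the control against genomic DNA. A 5'-to-3' decline implies kd > v, so at unchanged speeds a 3'-rising warm/control total ratio means slower splicing. Fit both fractions' ratios together, with f = 1 for total RNA and free for chromatin.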